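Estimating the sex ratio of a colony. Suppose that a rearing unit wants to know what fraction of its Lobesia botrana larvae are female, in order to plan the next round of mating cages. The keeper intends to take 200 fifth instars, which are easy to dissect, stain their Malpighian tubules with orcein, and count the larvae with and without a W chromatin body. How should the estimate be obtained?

Counts of this kind originate in the repeated copying of chromosomes within tubule cells. In a female, the many copies of the W form a dark body, whereas a male has no W to form one. The body does not, however, always enlarge with the nucleus. In L. botrana it is single and clear in third instars, tiny in fifth instars, and broken into smaller bodies in adults. Some fifth-instar female nuclei show none at all, even in a good preparation.

Every female missed is also counted as a male, so the error runs in one direction. A balanced colony can appear short of females, and a larger sample will not remove the bias. The best course is to change the stage sampled.

1. Draw third instars at random from across the rearing containers.
2. Dissect out the tubules, fix them briefly in Carnoy fixative, and stain in 1.5% lactic acetic orcein.
3. Prepare independently sexed third instars of both sexes alongside them, and confirm that these read correctly.
4. Score the oval, lower-ploidy nuclei, taking a clear body as female and its absence from a well-stained preparation as male.

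Where fifth instars must be used, the scoring has to be tested first. Identify about 20 females and 20 males by their gonads, conceal their identities, and examine about 30 tubule nuclei from each. Then compare the fraction of nuclei with a body, larva by larva. Use the stain for the census only if the two sexes fall into cleanly separate groups. If they overlap, first try sexing every larva by its testes or ovaries during dissection.

With F females among n sexed larvae, the female proportion is p = F/n, and its standard error is approximately √[p(1 − p)/n]. Unreadable specimens are reported separately.

Since this keeper has a breeding colony and can choose the stage, the cages should be planned from a count of 200 third instars.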